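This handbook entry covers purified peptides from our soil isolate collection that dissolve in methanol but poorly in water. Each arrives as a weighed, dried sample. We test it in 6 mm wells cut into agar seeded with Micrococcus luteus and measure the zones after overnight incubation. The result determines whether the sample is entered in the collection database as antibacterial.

1. Load 0.05, 0.5, 5, 50 and 100 µg in equal solvent volumes. A zone can peak early and be gone at tenfold higher loading, so heavy doses alone cannot establish inactivity.
2. Fill in twofold steps above and below the best dose, because activity may have an upper boundary as well as a lower one.
3. Record both boundaries, the optimum and all blanks, since assuming a solubility plateau would conceal a decline.
4. Repeat this for every peptide, because nobody knows how common such declines are.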